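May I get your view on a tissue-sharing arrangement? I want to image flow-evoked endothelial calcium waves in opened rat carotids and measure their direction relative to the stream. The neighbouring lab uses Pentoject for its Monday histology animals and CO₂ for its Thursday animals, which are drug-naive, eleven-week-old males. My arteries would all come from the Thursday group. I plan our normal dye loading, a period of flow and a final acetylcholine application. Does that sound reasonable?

Take the Thursday arteries, since the method of killing matters most and theirs is already right. Rat carotids lose nearly all their flow-evoked Ca²⁺ signalling, while still responding to acetylcholine, when the donor itself is killed with Pentoject. Your donors receive none of its ingredients, and CO₂ preserves the response. What the lab gives its Monday animals has no bearing on your tissue. Accept the arrangement, load and record as you normally do, finish with acetylcholine, and measure wave direction from the flow recordings.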